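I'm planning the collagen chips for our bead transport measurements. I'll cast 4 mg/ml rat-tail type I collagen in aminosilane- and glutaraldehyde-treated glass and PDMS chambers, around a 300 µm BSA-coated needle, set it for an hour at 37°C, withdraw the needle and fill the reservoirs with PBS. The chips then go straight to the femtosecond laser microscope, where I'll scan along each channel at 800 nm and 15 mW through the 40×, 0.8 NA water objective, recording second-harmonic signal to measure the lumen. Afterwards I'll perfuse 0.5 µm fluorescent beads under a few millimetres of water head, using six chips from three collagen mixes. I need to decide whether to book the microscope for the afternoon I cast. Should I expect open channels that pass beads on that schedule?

At 4 mg/ml, neutralised rat-tail collagen should be well set after an hour at 37°C and firm enough to hold a 300 µm lumen. The moment most likely to damage it is needle withdrawal, when the gel could stick to the needle or pull away from the chamber. You have dealt with both, since BSA reduces adhesion to the needle and the aminosilane and glutaraldehyde anchor the collagen to the walls. Filling the reservoirs then keeps it hydrated, so I see no need for an overnight wait.

The laser is worth thinking through, because focused femtosecond pulses can ablate collagen or make bubbles that would block a channel. Assuming the usual imaging oscillator at around 80 MHz, though, 15 mW is only about 0.2 nanojoules per pulse. Through a 0.8 NA objective, that is an ordinary second-harmonic imaging exposure, and I would expect it to sit comfortably below what causes cavitation. Water and unstained collagen absorb very little at 800 nm, so heating should be negligible. You also have only PBS in the channel during the scan. There is no added photosensitiser to drive crosslinking, and the fluorescent beads arrive after the imaging is finished.

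As for flow, the beads are six hundred times narrower than the lumen, so they should not jam it, and a few sticking to the wall will not change that. A few millimetres of water gives you a few tens of pascals. For a channel about a centimetre long, that should initially drive flow at several millimetres per second, with a wall shear stress of a few tenths of a pascal. That is plenty to carry beads through and should be gentle on an anchored gel of this concentration.

You could lose an individual chip to an unsteady needle pull, but six chips from three mixes gives you reasonable cover, and waiting a day would not repair one. So yes, I am quite confident you will have open channels that pass beads. Book the microscope for the afternoon you cast.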